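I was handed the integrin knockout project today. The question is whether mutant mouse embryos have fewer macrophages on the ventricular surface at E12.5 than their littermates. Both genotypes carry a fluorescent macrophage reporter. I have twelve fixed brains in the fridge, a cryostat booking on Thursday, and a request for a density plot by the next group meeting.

A quick cryostat count could make weaker grip look like fewer cells. Surface macrophages get dislodged even in slide-mounted sections, and my mutants might shed more. I'll book the vibratome instead, cut the unopened, agarose-embedded brains at about 500 µm, and immediately bury each slice in fresh agarose. That covering has to precede staining, since it keeps the cells where they were. Then I'll count per area, away from the cut faces. With so little validation, and adhesion possibly altered, I need reporter images before and after staining for both genotypes.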